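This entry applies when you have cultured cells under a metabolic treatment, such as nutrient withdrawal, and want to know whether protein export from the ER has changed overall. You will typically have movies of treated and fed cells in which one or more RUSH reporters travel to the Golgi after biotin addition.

1. Add a cargo with a different trigger, because slower biotin uptake or unhooking would delay every RUSH reporter. Use a self-aggregating FKBP fusion, released with 50 µM synthetic ligand (SLF) in each condition's own medium.
2. Measure how fast endogenously tagged ERGIC-53 brightens in new peripheral puncta, because this export proxy needs no release.
3. Run all assays on fed, 2-hour and 24-hour cultures, because the other readouts can recover while RUSH stays delayed.
4. Claim general slowing only if all three agree, because a RUSH-only delay may belong to the cargo or assay.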